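When a screen returns too little, where should we look for the remainder? Consider cells engineered to express CRY1, a protein that represses its own production. Working clones can contain less of it than their parents, possibly because feedback reduces both its synthesis and its protection. Selecting for increased protein discards them.

Consider also FTMap, which locates drug-binding pockets by counting clusters of simulated probes. Its customary cutoff rejects many real pockets in cell-surface receptors, probably because the probes are divided among competing sites and adjacent spots. In each case the remainder lies among the rejects, excluded for lacking an expected trait.

**Worked case**

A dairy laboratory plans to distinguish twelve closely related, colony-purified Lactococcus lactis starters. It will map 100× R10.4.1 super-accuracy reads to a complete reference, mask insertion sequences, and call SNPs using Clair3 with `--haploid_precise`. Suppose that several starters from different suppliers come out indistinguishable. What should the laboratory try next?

A homozygous label is required here, as abundant protein or a high probe count was above, and the mask adds a requirement about location. Distinguishing SNPs that fail either test would vanish, merging separate starters.

In Enterobacterales, `--haploid_precise` silently discards some well-supported SNPs as heterozygous. The mislabelling is unexplained, and in Lactococcus it is only a suspicion. Accepting all heterozygous calls introduces more errors than it corrects, while recounting Clair3's own sites cannot reveal one lost from every carrier.

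The laboratory should therefore call the same alignments with BCFtools, filter each call set separately from an allele frequency near 0.8, and restore repeats with unique mapping and normal depth. It should pool the sites and recount them in all twelve isolates, assigning N unless both strands give a clear majority. Rerunning Clair3 without the haploid option should show whether the extra SNPs were labelled heterozygous. Since neither mapping nor assembly always wins, unresolved starters should also be compared by polished assemblies, with both approaches validated against Illumina.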